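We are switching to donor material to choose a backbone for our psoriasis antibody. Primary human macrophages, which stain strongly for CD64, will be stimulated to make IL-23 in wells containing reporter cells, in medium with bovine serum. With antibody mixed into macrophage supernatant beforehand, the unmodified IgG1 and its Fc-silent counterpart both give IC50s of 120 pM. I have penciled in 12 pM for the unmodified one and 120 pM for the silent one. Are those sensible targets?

Values like your 120 pM arise when antibody binds cytokine before any receptor can compete. Living macrophages keep delivering cytokine right beside the reporters, which appears to make neutralization harder. Attachment to CD64 compensates without beating the supernatant result, so both targets are probably tenfold too low.

Pencil in 120 pM for unmodified IgG1 and about 1.2 nM for the silent version, allowing 0.6-2.4 nM. Titrate both threefold over twelve points from 240 nM. Applying this to primary cells is an extrapolation, so check each donor against a matched supernatant baseline.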